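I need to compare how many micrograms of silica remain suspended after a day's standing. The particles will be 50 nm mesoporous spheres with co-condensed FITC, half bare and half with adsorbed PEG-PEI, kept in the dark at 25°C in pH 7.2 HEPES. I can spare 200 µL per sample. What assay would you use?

Most people would worry about the dye fading, but dark storage takes care of that. I'd look instead at the fact that your groups differ in what surrounds the label. Anything that hinders a reporter makes the thing reported seem to dwindle. Resistant bacteria can likewise score as dead in an enhanced dye-entry test, possibly because ampicillin helps the dye into living cells.

Here, direct fluorescence would suggest that your coated spheres had settled out. Positive charge notwithstanding, PEG-PEI can make this silica 5 to 20 times less bright. The range is thinly documented, but expect the severe end for your spheres.

Find your own factor by reading both fresh suspensions at equal silica concentration. For the assay, make a dilution series from each in your buffer, bring these and the samples to 1 M NaOH, and rock overnight. Read the released dye at 490/520 nm, using each formulation's own series.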